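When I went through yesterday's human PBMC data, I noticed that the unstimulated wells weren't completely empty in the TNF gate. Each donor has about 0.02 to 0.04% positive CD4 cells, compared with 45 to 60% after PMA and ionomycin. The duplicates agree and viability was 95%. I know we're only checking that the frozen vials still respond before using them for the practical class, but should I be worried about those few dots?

No, those dots are nothing to worry about. A TNF background of 0.02 to 0.04% is normal for unstimulated human CD4 cells. A few cells make TNF spontaneously or in response to thawing and handling, and the occasional event lands in the gate through nonspecific staining.

Your results show what you needed to know:

- The 45 to 60% response is healthy for PMA and ionomycin, and more than a thousand times your background.
- Viability of 95% indicates that the cells came through freezing well.
- The matching duplicates and similar backgrounds across donors suggest consistent handling.

Background at this level would matter if you were looking for rare antigen-specific cells, where the real response might be only 0.05%. Here, subtracting it would make no practical difference, so leave the gate where it is and use the vials for the class. There is no need to repeat the test.

Keep the same thawing procedure, rest period and stimulation conditions on the day, and save yesterday's files as a reference and as backup data for any group whose staining fails. A pair of your plots would also make a good handout, since the students will probably see a few dots too and wonder the same thing.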